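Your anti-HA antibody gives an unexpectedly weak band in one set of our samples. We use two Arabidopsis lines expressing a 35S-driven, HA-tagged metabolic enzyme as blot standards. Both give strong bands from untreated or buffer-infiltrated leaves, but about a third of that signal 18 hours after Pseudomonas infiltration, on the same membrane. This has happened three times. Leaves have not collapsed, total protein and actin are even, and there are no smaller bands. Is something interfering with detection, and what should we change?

Most likely the infected leaves really contain less tagged enzyme, since strong control bands on the same membrane show that the antibody works. Although 35S is called constitutive, its output can fall within a day of Pseudomonas infiltration. It can also hold steady or rise, and results differ between labs for unknown reasons, so confirm the drop in your lines.

To check, mix equal amounts of infected and untreated extract before denaturing, and run this beside each alone and a twofold dilution series. A signal near their average argues against interference. A lower one suggests loss in the extract, so grind frozen tissue directly into hot SDS buffer, which also recovers poorly soluble protein.

If the drop persists, transgene RT-qPCR on infected and mock leaves at 18 hours will separate lower transcript levels from reduced translation or faster turnover, which need not leave visible fragments. For your standard, switch to single-use aliquots of one untreated extract, and normalise to total protein.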